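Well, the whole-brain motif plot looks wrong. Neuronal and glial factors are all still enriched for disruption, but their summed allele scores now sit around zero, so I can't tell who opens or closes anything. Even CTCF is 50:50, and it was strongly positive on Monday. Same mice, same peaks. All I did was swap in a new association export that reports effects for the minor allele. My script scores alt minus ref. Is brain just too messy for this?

No, this is almost certainly an allele mismatch from the new export. Your motif scores describe the alt allele, but the effects now describe the minor allele, so the sign is backwards wherever ref is minor. Those sites cancel the others, while enrichment survives because it ignores direction.

1. Join the export to your VCF by chromosome and position to recover ref and alt. Use the export's own effect allele column (often A1), since frequencies from another panel may identify a different minor allele.
2. Keep beta where the effect allele is alt, and multiply it by minus one where it is ref. Leave the motif scores alone.
3. Set aside multiallelic sites and anything matching neither allele. If you have to infer the minor allele, use the mice actually analysed and drop sites with frequencies near 0.5.
4. Rerun the plot. CTCF should be strongly positive again.

To confirm it quickly, plot Monday's betas against the new ones, coloured by whether alt is minor. You should see an X, with the ref-minor sites on the negative diagonal, which collapses to one line after correction. If it doesn't, the export changed something else too, so use Monday's file until you can export alt allele effects.

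Keep CTCF's direction as an automatic check in the script, since it caught this one nicely.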